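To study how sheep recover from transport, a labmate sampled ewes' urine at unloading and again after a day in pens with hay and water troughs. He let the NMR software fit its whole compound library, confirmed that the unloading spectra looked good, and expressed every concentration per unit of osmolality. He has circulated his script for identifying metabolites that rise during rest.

These numbers come from thirsty ewes that then drink, diluting their urine, and from software that reports concentrations even when peaks sink into noise. A steady noise floor divided by a threefold lower osmolality becomes a threefold "recovery response." Good unloading spectra cannot exclude this. He needs to verify each compound against its quantification limit in the most dilute samples, then check that its raw concentration falls with osmolality, with a log-log slope near one, including within each sampling time. Only compounds passing both checks belong in his normalized comparison.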